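Treating unlike samples identically is not always fair, because the chosen treatment may lie near the optimum of only one.

In enzymatic mapping of open chromatin, chemically fixed nuclei give a weak promoter signal at the temperature used for unfixed ones. A hotter reaction improves the fixed sample and worsens the unfixed, perhaps because fixation protects against heat.

In eggplant anther culture, certain lines seem unable to make embryos until the standard medium is exchanged for a weaker, low-sugar one with another hormone. The decisive ingredient is unidentified. Each apparent shortcoming eases when an inherited recipe is changed.

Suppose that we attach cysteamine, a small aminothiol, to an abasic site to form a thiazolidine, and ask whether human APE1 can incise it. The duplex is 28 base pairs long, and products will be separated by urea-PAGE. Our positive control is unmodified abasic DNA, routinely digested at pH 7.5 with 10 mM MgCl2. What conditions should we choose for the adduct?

Copying the control would carry a recipe across a change of material, where it may no longer reveal what is possible. The modified site resembles the fixed nuclei or the unresponsive line. A cleanly cut control could then lend credibility to a false verdict of resistance.

This is only a suspicion for cysteamine, but it is established for a peptide-thiazolidine. That adduct withstands even micromolar APE1 in the routine buffer, yet is slowly cut by 20 nM at pH 6.8 with 0.1 mM MgCl2. Compare both buffers at 30°C, titrating enzyme to 600 nM and sampling for at least 40 minutes beside enzyme-free controls. Use a 3′ label to seek a cut fragment retaining the adduct. Report resistance only if both buffers fail after prolonged incubation while the abasic control is cut.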